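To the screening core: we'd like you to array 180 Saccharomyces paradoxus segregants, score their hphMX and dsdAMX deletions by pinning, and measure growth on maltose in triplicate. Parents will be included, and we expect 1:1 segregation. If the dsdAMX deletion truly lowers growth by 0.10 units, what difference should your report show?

Possibly less than 0.10. Your groups will be defined by an indirect test, and whenever such a test misassigns individuals, each group's mean is pulled toward the other's. Here the test is growth on D-serine. If a tenth of calls were randomly wrong, equally in both directions, you would see about 0.08 and underrate the gene.

In S. cerevisiae, limited evidence shows that dsdAMX plate calls can fail far more often than antibiotic calls, for reasons unknown. In your species that is only a suspicion, but parents and ratios won't settle it, because parents don't represent all progeny and opposite errors cancel.

Please add colony PCR at that locus for all 180 phenotyping stocks. Use a flanking primer, a cassette primer and a native-gene primer, giving a different product size for each allele. We'll retest disagreements with the plates from single colonies and calculate the difference from confirmed genotypes.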